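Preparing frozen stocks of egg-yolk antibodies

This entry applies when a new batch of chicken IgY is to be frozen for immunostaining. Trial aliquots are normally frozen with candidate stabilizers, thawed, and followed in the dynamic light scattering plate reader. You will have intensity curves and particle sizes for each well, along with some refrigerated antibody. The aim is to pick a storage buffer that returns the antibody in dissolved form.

Approving the first well with an unchanging signal could put mostly insoluble antibody into stock. Aggregates that form before reading and then stop growing also produce that signal.

1. Freeze sugars, polyols or cyclodextrin from well below 1 mM to tens or hundreds of millimolar, but polysorbate 80 around 0.2–0.8 mM. Low doses sometimes help, although evidence is too sparse to predict when.
2. Thaw, centrifuge, and compute loss as 1 − A/A₀, using supernatant (A) and never-frozen (A₀) protein absorbances. **Select the buffer giving zero loss**, because scattering can rank stabilizers differently. Gentle spins may understate loss.
3. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with stabilizer-free rate v₀, dose L and steepness h. The half-effect dose L₅₀ describes aggregate growth, so never adopt it as the storage dose.
4. Inspect the earliest radii, since stationary micron-sized particles reveal prior aggregation. Avoid number weighting, which conceals them.
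5. Examine the supernatant by sedimentation velocity, calorimetry or circular dichroism, because dissolved antibody may be altered. Confirm antigen binding separately.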